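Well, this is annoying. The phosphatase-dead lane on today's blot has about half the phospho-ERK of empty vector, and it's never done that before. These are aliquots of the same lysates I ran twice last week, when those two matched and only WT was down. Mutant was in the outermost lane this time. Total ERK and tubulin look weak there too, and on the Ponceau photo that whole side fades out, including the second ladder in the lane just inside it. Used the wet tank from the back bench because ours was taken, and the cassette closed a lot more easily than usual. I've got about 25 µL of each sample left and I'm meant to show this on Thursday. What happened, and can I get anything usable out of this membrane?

That's almost certainly uneven transfer from a loose cassette, probably because of thin or missing sponges. The ladder faded too, which nothing in your mutant lysate could cause, so last week's results stand.

The evenly transferred lanes are usable qualitatively, but I wouldn't quantify the mutant lane. Normalising to total ERK is unreliable with patchy transfer, and reprobing won't restore protein that never arrived. If you still have the gel, Coomassie may show it left behind on that side.

I'd rerun it once before Thursday:

- Load your usual amount, keeping some back if volume allows. Put the samples in central lanes, with sample buffer in the empty ones.
- Use your own tank and cassette, or add fresh sponges or extra filter paper until the sandwich closes snugly. Roll out any bubbles.
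- Check the Ponceau before blocking, then probe phospho-ERK first and total ERK afterwards on the same membrane. If time is short, one to two hours of primary at room temperature usually works.

If 25 µL is only one load and you're stuck with that tank, test the transfer with ladder and spare lysate first. Should time run out, show last week's two blots, labelled as technical repeats of the same lysates.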